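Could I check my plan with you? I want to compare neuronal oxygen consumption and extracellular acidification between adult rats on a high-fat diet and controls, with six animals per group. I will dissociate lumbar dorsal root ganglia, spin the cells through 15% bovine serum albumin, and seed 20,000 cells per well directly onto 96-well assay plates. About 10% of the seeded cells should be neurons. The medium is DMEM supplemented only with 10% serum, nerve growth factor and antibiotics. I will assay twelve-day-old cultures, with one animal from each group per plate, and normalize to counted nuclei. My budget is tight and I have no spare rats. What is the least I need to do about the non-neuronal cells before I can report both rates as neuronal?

The difficulty is what will be in the wells on day twelve. You start with about 2,000 neurons (10% of 20,000), and those cannot divide, whereas fibroblasts and glia can in 10% serum. The albumin spin mainly removes myelin and debris. Neurons are large and may respire more per cell, but that does not establish that they dominate oxygen consumption, let alone acidification. Dividing by nuclei cannot assign either rate to a cell type, and pairing animals on plates cannot remove a diet effect on glia.

The usual cheap remedy is an antimitotic such as cytosine arabinoside or fluorodeoxyuridine. Would that suffice? It kills dividing cells, but you begin with nine non-neuronal cells per neuron, and arrested survivors keep metabolizing. The cultures could look much cleaner while the acidification remained largely non-neuronal. Cytosine arabinoside can also injure sensory neurons.

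Assaying after a day or two would limit overgrowth and probably preserve more of the diet's effect, but would leave the starting mixture. Serum-free medium has the same limitation. Differential adhesion is cheap, though usually partial. Magnetic depletion removes more, but costs money and can lose large neurons, which matters without spare rats.

Each option therefore leaves you assuming that the remaining cells contribute little. You can estimate that contribution from the same suspensions, because preplating gives you both an enriched neuronal fraction and an adherent, neuron-poor one.

I would preplate, culture with fluorodeoxyuridine plus uridine from the first day, and seed each animal's adherent fraction at a few densities on the same assay plate under identical treatment. After the assay, add a neuronal stain such as beta-III tubulin to your nuclear count. The neuron-poor wells then estimate how much of each rate the counted non-neuronal cells explain. This is approximate, since glia may behave differently beside neurons and the adherent fraction may favour fibroblasts.

Report a rate as neuronal, per neuron, only if that contribution is small in both groups and cannot explain the diet difference. Otherwise, call it a mixed-culture rate. I am confident the present plan cannot support the claim, moderately hopeful for oxygen consumption after these changes, and doubtful for acidification.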